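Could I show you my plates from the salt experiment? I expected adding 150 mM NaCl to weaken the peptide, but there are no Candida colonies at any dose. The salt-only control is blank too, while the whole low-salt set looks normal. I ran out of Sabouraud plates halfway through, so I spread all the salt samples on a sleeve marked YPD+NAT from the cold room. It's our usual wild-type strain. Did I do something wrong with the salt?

Your salt is almost certainly fine, and the plates are the problem. NAT is nourseothricin, an antibiotic used to select transformants carrying a resistance marker such as SAT1 or NAT1. Wild-type Candida is sensitive to it, so nothing would grow whatever the peptide did. That explains the blank salt-only control too, as Candida tolerates 150 mM NaCl easily. I don't need to see the plates, since that label tells the story.

To confirm it, streak your wild type on one of the YPD+NAT plates and on plain YPD or Sabouraud, then leave them at 30 °C for a day or two. Growth only on the plain plate settles it. You can do this alongside the repeat. If the salt-only control is still blank on drug-free agar, make fresh salt buffer and check that cells went into those tubes.

Unfortunately, the blank plates tell you nothing about the peptide in salt, and I wouldn't replate leftover samples because their exposure time has changed. Your low-salt results still stand on their own, but repeat both sets together so that they share a culture and peptide dilutions.

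Use one batch of drug-free agar for everything, with a no-peptide control in each buffer and a time-zero count. Since you expect salt to weaken the peptide, extend that series to about 16 or 32 times the low-salt killing concentration. If plates are short, spot 10 µL of tenfold dilutions, which fits several samples on each one. Dry the plates first so the spots don't run together.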